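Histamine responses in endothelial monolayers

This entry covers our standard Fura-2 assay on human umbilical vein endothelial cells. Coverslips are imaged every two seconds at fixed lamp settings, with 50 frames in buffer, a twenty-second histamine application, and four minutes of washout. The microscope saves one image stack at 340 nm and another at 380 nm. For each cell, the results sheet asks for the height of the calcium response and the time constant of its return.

Each ratio comes from two separately excited signals, which can weaken at different rates during imaging. The quotient can thus wander, biasing heights and especially recovery times if only a constant is subtracted.

1. Align the stacks and remove background before dividing, since either error distorts ratios.

2. Average over the monolayer to suppress noise.

3. Fit D(t) = a·exp(−bt) to the 50 buffer frames only. Permit negative b, because drift can run upward. Never include late washout, when calcium is often still raised, or genuine signal will be removed. Spontaneous activity in buffer makes this fit unreliable.

4. Extrapolate D and compute R(t)·D(0)/D(t) from each cell's ratio R, because fading acts as a multiplier. Omit this only if the projected drift is negligible against the smallest response.

5. Subtract each corrected buffer mean, excluding points beyond two standard deviations so that outliers do not shift zero.

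6. Enter the peak A, reached at tp, and τ from fitting A·exp[−(t − tp)/τ]. Review the residuals, as the model is approximate.

7. Verify that nonresponders finish flat, which tests the extrapolation.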